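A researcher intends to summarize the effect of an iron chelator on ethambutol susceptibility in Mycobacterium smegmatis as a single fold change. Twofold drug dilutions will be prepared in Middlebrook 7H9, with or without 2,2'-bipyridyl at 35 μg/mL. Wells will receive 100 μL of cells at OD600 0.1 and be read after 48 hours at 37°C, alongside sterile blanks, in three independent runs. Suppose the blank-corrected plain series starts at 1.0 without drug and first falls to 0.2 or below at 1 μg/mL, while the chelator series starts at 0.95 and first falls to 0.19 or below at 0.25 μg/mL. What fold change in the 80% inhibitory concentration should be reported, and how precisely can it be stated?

The researcher should report an approximately fourfold decrease in the 80% inhibitory concentration of ethambutol, from 1 to 0.25 μg/mL. This is a shift of two dilution steps, with a resolution of about one step either way.

Each endpoint is correctly measured against its own drug-free growth. An 80% reduction from 1.0 leaves 0.2, and an 80% reduction from 0.95 leaves 0.19. The concentrations are therefore directly comparable, and their ratio is 1 ÷ 0.25 = 4.

A chelator that substantially inhibited growth by itself could make the cells look more sensitive to the drug. Here, however, bipyridyl alone lowers the reading by only 5%, and the adjusted threshold already allows for that. Such a small effect cannot reasonably account for reaching the endpoint with a quarter as much ethambutol.

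The precision is set by the twofold spacing. The true threshold lies above 0.5 and at or below 1 μg/mL in plain broth, and above 0.125 and at or below 0.25 μg/mL with the chelator. The underlying ratio could therefore lie anywhere between about two and eight. These are limits of resolution and should not be presented as a confidence interval. Agreement among the three runs would establish reproducibility without narrowing those intervals, so the appropriate wording is "about fourfold", accompanied by the endpoints from each run.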